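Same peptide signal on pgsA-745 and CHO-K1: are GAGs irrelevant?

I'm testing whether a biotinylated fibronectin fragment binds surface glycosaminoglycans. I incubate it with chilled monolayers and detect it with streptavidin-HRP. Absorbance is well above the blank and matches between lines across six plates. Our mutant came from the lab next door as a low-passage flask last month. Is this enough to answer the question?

All six plates came from one stock, and absorbance averages over its cells. Heparan sulfate producers can lurk in a low-passage mutant and outnumber the rest within weeks, so your negative control may have stopped being negative.

Alongside your next plate, stain both lines with 10E4 and inspect live cells by flow against a secondary-only control. If some mutant cells are positive, clone by limiting dilution and repeat with a negative clone. Matching absorbance supports heparan sulfate independence only once the parent stains and the whole mutant population does not.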